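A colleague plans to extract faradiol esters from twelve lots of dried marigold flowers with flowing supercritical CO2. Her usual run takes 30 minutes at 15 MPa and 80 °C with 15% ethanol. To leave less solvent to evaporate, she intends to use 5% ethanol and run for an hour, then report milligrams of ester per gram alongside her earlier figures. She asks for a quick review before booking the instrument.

The weak point is the assumption that time will replace ethanol. For marigold faradiol esters at this pressure and temperature, cutting ethanol from 15% to 5% lowers the level at which yield plateaus. Doubling a 30-minute run adds only about a tenth and leaves the gap open, so her new lots would look poorer than they are.

Results differ between labs, and weaker conditions sometimes keep extracting until they nearly catch up. She should therefore check one lot before committing all twelve. For each ethanol level, she can pack 1 g of powder with 1 g of diatomaceous earth into a 5 mL vessel and extract at 3 mL/min total flow. She should collect timed fractions for 60 minutes, measure the esters by calibrated chromatography, and plot the running total per gram.

The late part of the 5% curve matters most, because only a continuing rise would give her extra yield to weigh against time and solvent. She should expect it to flatten below the 15% curve and, on seeing that, run all twelve lots with 15% ethanol.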